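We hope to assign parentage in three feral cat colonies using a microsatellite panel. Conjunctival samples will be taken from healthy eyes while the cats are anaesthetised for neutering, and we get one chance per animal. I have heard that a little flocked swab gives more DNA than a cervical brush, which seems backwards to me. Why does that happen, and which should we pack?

The effect is real for the Copan FLOQSwab, which averages five to six times the brush's host DNA in cats like yours, but its cause is unsettled. The swab might gather more cells through its design or how it is applied. Alternatively, the brush might gather as many and lose them in an extraction made for swabs. The devices also differ in size and construction, so softness alone cannot be credited.

You can use the gain without explaining it. Pack those swabs, freeze them dry at −20 °C, and extract into 50 µL with the Maxwell 16 Buccal Swab LEV kit.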